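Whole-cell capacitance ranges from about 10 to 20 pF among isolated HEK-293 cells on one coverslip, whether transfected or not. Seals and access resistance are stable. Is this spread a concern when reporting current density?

No, 10 to 20 pF is normal for isolated HEK-293 cells. They differ in size, membrane folding and cell cycle stage, and dividing by capacitance is meant to allow for exactly that variation in area. Seeing the same range with and without transfection, with stable recordings, is reassuring.

Carry on, with the usual reporting habits:

1. Divide each cell's current by its own capacitance, measured the same way shortly after break-in. Cancel pipette capacitance while still cell-attached so that it doesn't inflate the value.
2. Give the capacitance for each group alongside pA/pF, so readers can see that a difference in density comes from the current.
3. Apply one series resistance criterion throughout, typically below 10 MΩ, with 70 to 80% compensation for large currents. Even with stable access, 2 nA across an uncompensated 5 MΩ produces a 10 mV error.
4. Show individual cells, ideally 10 to 15 per group from at least three transfections, with controls recorded on the same days.

Expect current density to vary considerably more than capacitance after transient transfection, because plasmid uptake differs so much between cells. That scatter is also normal, and there is no reason to exclude cells at either end of your capacitance range.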